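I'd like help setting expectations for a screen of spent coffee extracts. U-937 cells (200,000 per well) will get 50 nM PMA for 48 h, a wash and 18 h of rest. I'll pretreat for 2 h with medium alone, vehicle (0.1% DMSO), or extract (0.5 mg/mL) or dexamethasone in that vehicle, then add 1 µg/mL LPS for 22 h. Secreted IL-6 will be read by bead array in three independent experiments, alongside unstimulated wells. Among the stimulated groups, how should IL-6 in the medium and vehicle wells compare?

The medium and vehicle wells should give about the same IL-6, with both far above the unstimulated wells. Any gap between them will probably be within the variation of your three experiments.

PMA turns U-937 cells into adherent, macrophage-like cells that respond well to LPS, and 1 µg/mL for 22 h is a strong stimulus with plenty of time for IL-6 to accumulate. The two groups share the same differentiation, rest and stimulation, so the solvent is their only difference.

Could DMSO lower IL-6 by leaving fewer live cells? It would have to kill or detach a sizeable share of them within 24 h, and that generally takes concentrations of roughly 1–2% or more, at least ten times yours. Slower growth is no concern either, because PMA-treated cells have largely stopped dividing. DMSO can also dampen cytokine production, but any such effect should be slight at 0.1%. Your extract and dexamethasone wells contain the same amount, so even a small solvent effect is accounted for when you compare them with vehicle.

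Set vehicle plus LPS to 100% within each experiment, since absolute IL-6 often varies between batches of differentiated cells. Expect medium plus LPS to sit near that value and dexamethasone to fall well below it, and read the extracts against that scale.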